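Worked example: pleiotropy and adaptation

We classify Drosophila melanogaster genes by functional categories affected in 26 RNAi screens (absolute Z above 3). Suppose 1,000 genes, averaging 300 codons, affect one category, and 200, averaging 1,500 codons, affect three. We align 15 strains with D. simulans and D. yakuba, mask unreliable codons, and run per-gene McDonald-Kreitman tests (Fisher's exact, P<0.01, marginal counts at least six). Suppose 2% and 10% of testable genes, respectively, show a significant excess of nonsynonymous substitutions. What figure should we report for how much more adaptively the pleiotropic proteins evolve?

Dividing 10% by 2% gives five, but this compares how often a test reaches significance, which depends on both the effect and the number of informative sites. The pleiotropic genes are five times longer, so at equal per-site rates they contribute about five times as many polymorphisms and substitutions.

A rough illustration shows how much this matters. Suppose a 300-codon gene has 12 nonsynonymous and 24 synonymous substitutions, against 5 nonsynonymous and 15 synonymous polymorphisms. Its odds ratio is 1.5, implying that a third of its amino acid substitutions are adaptive. The log odds ratio is about 0.41 with a standard error of 0.63. A 1,500-codon gene evolving identically has the same odds ratio, but a standard error of 0.28. At P<0.01, a normal approximation gives detection rates of about 3% and 13%, and Fisher's test would lower both somewhat. Length alone can therefore produce essentially the whole observed contrast.

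Requiring marginal counts of at least six removes the least informative tables, but does not equalise power among those remaining. Nor does the match between the fivefold length and fivefold detection rate prove equal adaptation, since power is not proportional to length.

No figure for increased adaptation can be reported from these percentages. They show that significant tests are five times as frequent in the longer, pleiotropic genes, which is compatible with no difference in adaptive evolution. The appropriate comparison estimates the adaptive fraction, alpha, and the adaptive substitution rate relative to synonymous divergence, omega-a, for each class. It should include genes that failed the count filter, allow for weakly deleterious polymorphisms, and compare genes of similar length, expression and recombination rate. As a direct check, the long genes can be subsampled to 300 codons and retested to see whether their excess disappears.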